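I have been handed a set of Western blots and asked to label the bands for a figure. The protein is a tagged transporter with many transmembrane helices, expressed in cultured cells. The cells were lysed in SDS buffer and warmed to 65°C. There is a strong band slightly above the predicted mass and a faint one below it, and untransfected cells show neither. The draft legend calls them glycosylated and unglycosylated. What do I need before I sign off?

I should compare this preparation with a cold, mild, unheated extract before naming either band. Direct SDS extraction and heating, even at 65°C, can drive most of a multipass protein into a sharp aggregate band only about a quarter above the monomer. Hydrophobic helices also bind SDS atypically, so my faint band could be the glycosylated monomer running below prediction. The untransfected lane cannot help, since it would lack aggregates too.

I will freeze-thaw cells with protease inhibitors and pellet the membranes at 100,000 g for 30 minutes at 4°C. I will extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again. The supernatant will sit overnight in reducing SDS sample buffer at room temperature and run beside a heated SDS lysate of the same cells.

If harsh handling builds the upper band at the expense of the lower, it is probably aggregate, although I won't know its composition. If it stays unchanged, it may be a real modified form. Glycosidase tests come afterward. For now, my legend will say "putative" and give the extraction conditions.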